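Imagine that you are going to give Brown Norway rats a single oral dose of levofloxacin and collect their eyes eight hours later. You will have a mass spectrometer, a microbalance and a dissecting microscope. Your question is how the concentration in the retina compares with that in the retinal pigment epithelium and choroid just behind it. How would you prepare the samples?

Most people would dissect the eye fresh or frozen, which, judging from bench experience, leaves more pigment on the retina. Levofloxacin binds that pigment tightly. Should the dark layers be a hundred times more concentrated, one percent contamination makes your answer twice the truth.

Instead, give the globe an hour and a half in 2 mL of room-temperature 10% neutral buffered formalin. Remove the front and the vitreous, and the retina lifts off almost pigment-free, probably because it has firmed and detached. Tidy it, discard dirty pieces, and peel the dark layers off the sclera. Extract with 4:1 ethanol:water containing 100 mM ammonium hydroxide.

What does fixing cost you? In albino rats, expect posterior levofloxacin to halve. In pigmented rats, it hardly moves. That is why each drug and strain gets its own comparison: about three dosed animals, one eye fixed, one fresh, posterior layers kept together. Compare weight and drug content, and assay the bath. Then take your separate layers from fixed eyes, call the retinal figure approximate, and state whatever bias the pairs revealed.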